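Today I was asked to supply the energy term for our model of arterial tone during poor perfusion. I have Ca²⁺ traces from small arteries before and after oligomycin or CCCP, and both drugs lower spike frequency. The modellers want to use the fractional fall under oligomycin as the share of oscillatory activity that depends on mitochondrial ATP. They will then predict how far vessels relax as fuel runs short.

Every prediction will inherit this number, and the existing traces cannot supply it. Synthase blockade leaves respiratory carriers reduced, which promotes reactive oxygen species (ROS). Those can inhibit spiking independently of ATP. If I label the whole fall as energetic, the model could greatly exaggerate sensitivity to fuel. Agreement with CCCP is no safeguard, because depolarization offers another route to inhibition.

My first request is therefore a new series in which vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM) are each tested with and without the mitochondrial antioxidant MitoTEMPO (10 µM). Every artery needs a recording before and after treatment.

I will fit an asymmetric least squares baseline to each F/F₀ trace and divide it out, keeping amplitude, frequency and the slow plateau as separate measures. If the plateau holds, reduced Ca²⁺ entry is unlikely. I will then calculate 1 − after/before per animal and test the antioxidant's effect directly, with Welch's test for unpaired groups.

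To interpret that difference, I need total ROS alongside superoxide, since the narrower probe may miss the increase. Pyocyanin and N-acetylcysteine will be my positive and negative controls. TMRE should show depolarization with CCCP alone. If uncaging is available, I will ask whether IP₃-evoked release withstands oligomycin but fails after adding CCCP.

Selective rescue of oligomycin would mean that the model needs a separate oxidative term. Rescue of both drugs would suggest a common ROS pathway. Even the leftover inhibition is only a candidate ATP effect until I have shown that the ROS rise was prevented and measured ATP. If oligomycin does nothing this time, I will combine the drugs to see whether CCCP drains ATP through synthase reversal.

I cannot borrow a correction factor, because the evidence is limited and reports conflict. We should measure rescue in warm, pressurized vessels like those being modelled, where ATP may really be limiting.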